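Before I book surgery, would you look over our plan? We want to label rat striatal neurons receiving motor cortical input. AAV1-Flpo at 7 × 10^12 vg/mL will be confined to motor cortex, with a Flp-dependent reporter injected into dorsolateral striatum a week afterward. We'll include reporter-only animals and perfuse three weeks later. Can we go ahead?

You're inferring direction from a vehicle that moves both forward and backward. That becomes ambiguous when the counted region also sends axons to the injection site, because either journey then produces a glowing cell.

An injection in the external globus pallidus would raise that problem. There AAV1 seems able to label mostly striatal recipients despite heavy reverse wiring, but findings are mixed, and you'd have to check the cells' distribution against terminals and a conventional retrograde tracer.

Striatal neurons, however, don't project to motor cortex, so they have no terminals there to collect the vector. Book the surgery as planned, and interpret the labeled neurons as putative recipients of cortical input.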